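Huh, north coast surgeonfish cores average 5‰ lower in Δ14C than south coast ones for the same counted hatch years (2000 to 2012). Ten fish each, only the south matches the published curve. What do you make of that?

My best bet is that the two coasts have slightly different water, and the published curve represents the south. More upwelling, deeper mixing or a different current could easily lower the north by 5‰. On a decline of roughly 2 to 3‰ a year, that would make correctly aged fish look about two years younger than their counts.

Check that the gap is solid by regressing Δ14C on hatch year with coast as a factor. If fish scatter by 5‰, ten a side puts it at only about two standard errors. If the coasts went in separate lab batches, compare the standards too.

The cleanest test is to run about five juveniles from each coast, collected in the same year, because their ages are hardly in doubt. If the gap persists, it's environmental, and the north needs its own offset. Don't estimate that from the adults you're validating, as that would be circular.

If the juveniles agree with each other and the curve, you may be overcounting northern fish, perhaps through a false first annulus, so reread both sets mixed and blind to coast. Northern cores could also include more late growth, which would show as heavier samples and calls for tighter milling of the partner otoliths. If both juvenile groups fall below the curve, the southern match could be hiding undercounting.

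Without juveniles, mill dated edges from archived adult otoliths from each coast, provided adults and young share the same water. Dated north coast coral or seawater values are a weaker fallback, since even a nearby coral can read higher than the fish. Meanwhile, treat both sets of ages as plausible but unconfirmed.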